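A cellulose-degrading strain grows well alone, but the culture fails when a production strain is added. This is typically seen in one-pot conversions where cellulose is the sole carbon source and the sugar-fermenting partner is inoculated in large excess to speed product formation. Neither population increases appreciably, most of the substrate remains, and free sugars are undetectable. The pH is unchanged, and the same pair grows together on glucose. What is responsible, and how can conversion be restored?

The likeliest cause is sugar competition. The excess production strain consumes the sugars released by extracellular cellulases, leaving the degrader too little to grow and make more enzyme, so both starve.

Conversion can be restored in these ways:

- Give the degrader a head start, typically 24 to 72 hours, until cellulose is visibly disappearing.
- Reverse the inoculum ratio, starting near ten degraders per production cell and adjusting from there.
- If simultaneous inoculation at the original ratio is essential, add cellulase at about 5 to 10 filter paper units per gram of cellulose.

The effect varies between systems, and some mixtures catch up with or outyield the degrader alone. To check yours, hold the degrader inoculum constant and dilute the production strain in tenfold steps, at two cellulose loadings. Track residual cellulose and product until they level off, allowing stalled cultures extra time. Free sugar can stay undetectable even in a healthy coculture. If stalling recurs, run hydrolysis and fermentation separately.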